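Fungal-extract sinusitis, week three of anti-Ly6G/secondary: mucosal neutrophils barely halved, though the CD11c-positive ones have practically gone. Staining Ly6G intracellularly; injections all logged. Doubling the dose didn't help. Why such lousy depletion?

Your total may be hiding good depletion of one subset. CD11c-positive nasal neutrophils are probably the Siglec-F positive ones, which prolonged treatment can remove while reducing the rest inconsistently. This doesn't hold everywhere, so check: split intracellular Ly6G-positive cells by Siglec-F, using a fluorescence-minus-one control, and compare each subset's counts with time-matched isotype mice. Use mucosa, since blood can't confirm their loss.

Why the rest persist is uncertain. Marrow output may be outrunning clearance. Prolonged depletion and fungal inflammation both drive granulopoiesis, and young neutrophils carry less Ly6G and can reach the mucosa before being removed. The failed dose increase also argues against a simple antibody shortage.

Next is an immune response against the rat antibody, which is plausible by week three even with the secondary. Third is poor clearance within tissue, where coated cells can survive.

To separate these, compare blood and mucosa about 24 hours after dosing, at week one and week three. Stain for CXCR2, CD101 and surface-bound antibody, and give intravenous anti-CD45 three minutes before harvest to exclude vascular cells. Coated, immature cells with low CD101 suggest replacement. Uncoated cells with rebounding blood counts suggest neutralisation, which a serum anti-rat IgG ELISA can support, though your secondary will interfere if it is mouse anti-rat. Empty blood with coated, mature mucosal cells suggests tissue persistence.

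For replacement or persistence, try a CXCR2 antagonist to limit recruitment, or deplete for only the critical week. For neutralisation, use a murinised IgG2a anti-Ly6G. The fallback is a genetic model such as Mrp8-Cre Mcl1-floxed mice.

Meanwhile, report absolute counts for each subset and time point alongside totals. Unchanged disease can't exclude a role for the survivors, and a change implicates the lost subset without proving it solely responsible.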